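Dear student,

A mouse geneticist would naturally assume that one intact stop signal keeps a toxin receptor gene silent. Yet weeks of toxin can scar livers whose cells retain that stop, possibly because it leaks and very little receptor makes a cell vulnerable.

Modellers of engineered bacteria similarly expect saturating repressor to bring a T7 promoter down to background. Output actually levels off higher, especially with strong promoters or plentiful polymerase. In both fields, "off" leaves enough to matter.

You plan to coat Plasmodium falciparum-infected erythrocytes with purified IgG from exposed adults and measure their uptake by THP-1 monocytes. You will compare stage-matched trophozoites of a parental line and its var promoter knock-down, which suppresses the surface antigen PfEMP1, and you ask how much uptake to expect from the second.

Your knock-down is another genetic brake being trusted as a zero. Escaping PfEMP1 would be your stray receptor, and antibody with monocytes your toxin. I would expect more uptake than other antigens alone support, making PfEMP1 seem more dispensable than it is. About half the IgG binding to such cells appears to target leftover PfEMP1, though the consequence for uptake is only my suspicion.

To settle it, add a matched line lacking SBP1, which PfEMP1 needs to reach the surface. Otherwise, give knock-down cells 10 µg/mL trypsin for 15 minutes at 37 °C, inhibiting and washing before coating. Keep it that mild: PfEMP1 generally goes, while RIFIN antigens, cleaved at 1 mg/mL, reportedly stay. Compare uptake with mock-treated cells, and if it falls, use the digested ones as your baseline.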